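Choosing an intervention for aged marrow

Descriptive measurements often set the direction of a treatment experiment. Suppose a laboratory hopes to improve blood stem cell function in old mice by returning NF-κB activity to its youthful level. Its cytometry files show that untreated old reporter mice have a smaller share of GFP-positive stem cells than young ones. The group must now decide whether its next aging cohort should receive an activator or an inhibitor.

Choose only after measuring endogenous activity in fresh cells, using phospho-p65, Il6 mRNA, and surface IL-6R and TLR4. Green stem cells can become rarer while signaling rises, possibly because weak activity escapes detection and strongly activated cells differentiate out of the gate. An activator could therefore worsen an existing excess. Higher endogenous readouts favor testing inhibition, and only lower ones justify activation. Before using GFP to monitor treatment, confirm that stimulation induces it at both ages, and compare replating of positive and negative cells. The reversal is known from one reporter line, so check your own.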